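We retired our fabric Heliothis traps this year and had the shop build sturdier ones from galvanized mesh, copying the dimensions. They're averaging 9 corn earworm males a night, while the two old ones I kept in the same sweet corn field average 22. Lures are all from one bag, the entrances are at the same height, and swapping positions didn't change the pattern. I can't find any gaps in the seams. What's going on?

My best bet is that the new traps are harder for the moths to see. Earworm males appear to use sight as well as scent, even at night, and gray mesh stands out less against foliage than white fabric. Wire cones can catch well, though, so check the build too. In rough order of likelihood:

1. The metal is too dull. Wrap the cone and top separately in white cheesecloth, keeping the entrance and throat open, and replace it when it darkens. The gain varies, so it may not close the whole gap.

2. The mesh or collecting top blocks too much light. Males move upward toward the night sky, and heavy mesh, a solid lid or a wide collar can turn them back. Compare both designs from below at dusk, and replace dark parts with open screen or clear plastic.

3. The throat differs. A rigid copy can have a lip that stops climbing moths, or an opening that lets them back out. Match the old opening as it sits under tension, smooth the edges, and have the cone project well into the top chamber.

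4. The lure sits differently relative to the rim. Equal entrance heights don't guarantee this, and a lure recessed behind denser mesh gives a poorer plume. Center it level with or just below the opening.

5. Fabrication oil is putting them off. Wash with unscented detergent, rinse and air outdoors for several days.

The quickest test is to wrap half the metal traps and compare them with the bare and fabric ones for four to six nights, rotating positions nightly. If wrapping doesn't help, exchange tops between one fabric and one metal trap. If the poor catch follows the metal top, rebuild that part. If it stays with the metal cone, work on its throat, lure position and surface. Also watch for an hour after dark with a dim red light to see whether males balk below the rim or enter and drop out. Ten marked males left in each top overnight will reveal escapes.

If nothing closes the gap, go back to fabric or build to the standard Hartstack plans, which have their own thresholds. Wrapped traps need their thresholds recalibrated too. Meanwhile, base sprays on your two fabric traps, because the metal counts could leave you spraying too seldom.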